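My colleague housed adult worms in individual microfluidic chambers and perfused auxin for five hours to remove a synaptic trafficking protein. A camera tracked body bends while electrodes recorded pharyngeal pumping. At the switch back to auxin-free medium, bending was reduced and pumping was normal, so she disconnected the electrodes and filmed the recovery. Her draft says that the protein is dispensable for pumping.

The recording ended too early to support that claim. Perfusion clears auxin quickly, but the protein may remain depleted for days, and pumping could fail later even as bending improves. She should first record both outputs through about 24 hours of uninterrupted auxin, in adults, to learn when each declines. She should then repeat the pulse and measure protein, bending and pumping at the switch and one and two days afterwards, against age-matched controls. If the shortage lasts longer than pumping can tolerate, the defect may appear in the very period she left unrecorded.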